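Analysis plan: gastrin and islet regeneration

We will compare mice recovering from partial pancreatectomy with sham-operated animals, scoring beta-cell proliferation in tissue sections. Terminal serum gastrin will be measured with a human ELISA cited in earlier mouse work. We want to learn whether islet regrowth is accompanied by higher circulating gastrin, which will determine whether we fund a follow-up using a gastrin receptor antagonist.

The natural first analysis is to compare group means and drop the follow-up if they match. We will postpone that step, since a human kit already used on mouse serum has reportedly failed to tell established high-gastrin mice from controls. Similar behavior in ours could make regeneration look unrelated to gastrin.

The first analysis will instead concern reference sera on the study plate, from four Kcnq1 knockouts, which have elevated fasting gastrin, and four age-matched controls. One knockout serum will also be diluted in twofold steps into the normal range. Reference and study mice will share an overnight fast, immediate icing of blood, cold separation and prompt storage at −80 °C, with spare aliquots retained.

The kit passes if it shows approximately the expected genotype difference and distinguishes successive dilutions. If it fails, a flat surgical comparison will carry no weight, and the spares will go to a mouse-validated radioimmunoassay. Failure there too will prompt a review of fasting, handling and the reference animals.

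We will make the funding decision using only values from an assay that passes.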